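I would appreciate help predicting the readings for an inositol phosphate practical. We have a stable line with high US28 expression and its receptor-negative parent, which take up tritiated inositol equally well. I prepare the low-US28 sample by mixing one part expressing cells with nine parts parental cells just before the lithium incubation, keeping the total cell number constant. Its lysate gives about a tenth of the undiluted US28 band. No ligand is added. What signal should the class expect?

Expect about a tenth of the signal above background.

Scaling by protein becomes misleading with US28 when each cell has less receptor, as after repression or knockdown. The remaining molecules can probably still drive that cell's G protein and phospholipase C hard, so signal falls much less than protein. You made your sample by mixing cells, however. Each expressing cell has its original amount of receptor and its own signaling machinery, and there are simply a tenth as many of them. Their contributions add, so ordinary proportional scaling applies.

1. Label both lines under the same conditions, count them, and prepare pure parental cells, pure US28 cells and your mixture at equal total cell numbers. Use replicate samples.
2. Incubate all samples in LiCl for the same time, then extract and count the inositol phosphates.
3. Divide each count by the total incorporated label. Because the lines label equally, each contributes to that total in proportion to its cell number.
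4. Call the parental value B and the pure US28 value U. Predict the mixture as B + f(U − B), where f is the fraction of expressing cells, here 0.1.
5. Have the class calculate (mixture − B)/(U − B) and compare it with 0.1. The raw reading will be more than a tenth of U because every cell contributes background.
6. Check beforehand that a tenth of U − B comfortably exceeds the scatter between replicates. If it does not, use more replicates or a larger share of expressing cells.

If you have spare samples, include mixtures with a quarter and a half expressing cells. The points should fall on a straight line from B to U. Should they miss it, check cell counts, viability and settling during pipetting first. You do not need to fit a saturation curve for this exercise.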